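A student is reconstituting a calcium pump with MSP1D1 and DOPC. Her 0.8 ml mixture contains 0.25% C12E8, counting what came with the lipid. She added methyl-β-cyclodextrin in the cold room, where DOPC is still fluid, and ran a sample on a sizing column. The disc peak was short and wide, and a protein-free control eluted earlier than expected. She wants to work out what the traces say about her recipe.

A hasty reading would blame the lipid ratio and clear the temperature because DOPC is fluid. Fluidity, however, does not tell us how quickly lipid redistributes.

Assembly requires two processes: detergent must leave, and lipid must rearrange into scaffold-bounded patches. Cyclodextrin captures detergent quickly. If cooling slows lipid exchange too much, the detergent is gone before the patches have evened out.

Larger particles elute earlier, mixed sizes broaden the peak, and fewer proper discs lower it. This mechanism is likely rather than proven, but it fits her traces. It follows that warmth must be present when capture begins, and that waiting longer in the cold is unlikely to compensate.

Her detergent amounts to 18.6 × 0.25 mM × 0.8 ml = 3.72 µmol. She should prewarm a fresh mixture for 5 minutes at 30 °C, mix in 3.72 µmol of cyclodextrin at once, incubate for 15 minutes and then chill. Going to 40 °C adds little and risks denaturation.

The gain for loaded discs is uncertain, so she should compare warm and cold aliquots at 280 nm and check pump activity.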